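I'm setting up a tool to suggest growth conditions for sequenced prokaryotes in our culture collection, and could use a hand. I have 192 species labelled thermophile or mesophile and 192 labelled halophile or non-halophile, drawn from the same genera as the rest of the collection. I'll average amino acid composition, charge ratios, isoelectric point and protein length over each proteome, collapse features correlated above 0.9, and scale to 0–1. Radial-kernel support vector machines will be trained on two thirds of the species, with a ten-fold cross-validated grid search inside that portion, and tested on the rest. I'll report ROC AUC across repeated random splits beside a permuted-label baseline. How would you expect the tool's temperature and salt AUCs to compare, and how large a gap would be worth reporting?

Random splits will put members of the same genus in both training and test sets, so the models can earn some credit by recognising relatives. That would overstate performance on unfamiliar lineages. Your tool will be used on the same genera it was trained on, however, so that help will be available in practice and random splits are a fair test.

I'd expect both AUCs to be high, roughly 0.85 to 0.95 or a little above, against a permuted baseline near 0.5. Thermophiles tend to have more glutamate, lysine, isoleucine and valine and less glutamine, while halophiles that accumulate potassium chloride have acidic proteomes with low isoelectric points. Temperature will probably come out slightly ahead, because moderate halophiles that rely on compatible solutes have a weaker signature. If yours are mostly haloarchaea, salt could match or beat it.

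With 64 test species and reasonably balanced classes, an AUC near 0.9 has a standard error of roughly 0.04 in one split. Averaging splits helps, but they reuse the same 192 species, so the gap between the two means will still have a standard error of roughly 0.03. Don't estimate it by dividing the spread by the square root of the number of splits.

Report both AUCs with their uncertainty. I'd describe a gap below about 0.05 as comparable performance, one of 0.05 to 0.08 as suggestive, and one approaching 0.1 as a difference worth reporting.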